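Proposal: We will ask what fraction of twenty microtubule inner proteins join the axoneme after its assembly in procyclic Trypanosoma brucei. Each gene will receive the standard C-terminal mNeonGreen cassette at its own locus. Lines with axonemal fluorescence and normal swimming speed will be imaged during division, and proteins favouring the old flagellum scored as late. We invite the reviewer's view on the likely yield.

Review: The survey measures timing, but validates its reporters on position and function. When making a reporter can alter regulation, it may pass such checks and still turn up at the wrong moment.

These constructs all replace the 3′ untranslated region (UTR), a frequent regulator of trypanosome expression. A prematurely incorporated fusion would still be axonemal, and swimming is an insensitive test, as most of these proteins are individually dispensable for speed. I cannot predict the yield, but it may be too low, with late proteins scored as early.

C-terminal tagging can remove old-flagellum enrichment in this species without mislocalising the protein, perhaps through the lost UTR or disrupted interactions. With only two related examples, the frequency is unknown. Please treat equal brightness as a property of each fusion until confirmed. Budget for matching N-terminal mNeonGreen lines with native 3′ UTRs, and plot new-to-old intensity per unit length, background subtracted, against new flagellum length. Score a protein as early when both constructs give ratios near one. Resolve conflicts in wild-type cells, by antibody or, where the structure is recognisable, electron microscopy.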